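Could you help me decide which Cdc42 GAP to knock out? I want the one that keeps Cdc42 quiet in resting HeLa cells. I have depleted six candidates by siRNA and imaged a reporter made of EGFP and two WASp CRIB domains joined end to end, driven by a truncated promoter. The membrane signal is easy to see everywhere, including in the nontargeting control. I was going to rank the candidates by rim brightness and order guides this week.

Hold the order until you have a trustworthy baseline. Directly joined WASp CRIB domains localize to the membrane without stimulation, even with a weak promoter. Your rims may reflect the reporter's construction and could conceal the increase you want to rank. This is known only qualitatively from one construct, so check yours.

First, make dimericTomato–CRIB, CRIB–EGFP–CRIB and a single-domain control. The dimer and sandwich partly avoid prelocalization while relocating better than one domain. Image them and your current reporter in resting control cells beside free fluorescent protein, and abandon any with a pronounced rim.

Next, in dim cells, recruit the ITSN1 catalytic region with rapamycin for five minutes. Calculate 100 × (1 − after/before) from background-corrected cytosol. The dimer should do best, at around 30%. Verify membrane gain with a marker, and check that Rac and Rho activators give no response.

Finally, repeat the knockdowns with the chosen reporter. Compare membrane-to-cytosol ratios with the nontargeting control at matched expression, and order guides for candidates that reproducibly raise the ratio.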